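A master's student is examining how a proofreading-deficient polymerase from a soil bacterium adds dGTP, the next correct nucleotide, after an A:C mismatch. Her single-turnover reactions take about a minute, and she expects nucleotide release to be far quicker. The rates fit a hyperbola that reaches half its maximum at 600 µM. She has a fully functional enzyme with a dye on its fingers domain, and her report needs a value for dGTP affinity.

Measure dGTP binding separately, and call 600 µM a Km in the meantime.

**Question 1. Why aren't slow chemistry and a good fit sufficient?**

Neither excludes another concentration-dependent step. A weakly associated second dGTP could stimulate incorporation, leaving the midpoint several times, or even ten times, higher than the net Kd without visibly spoiling the hyperbola.

**Question 2. What should she measure?**

She should titrate the dye's signal using a dideoxy primer, starting at a few micromolar dGTP. She should then fit stopped-flow rates, at fixed free magnesium, to kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. The net Kd, Kground/(1 + kclose/kopen), should agree with the titration, and a nucleotide-trap measurement of release should agree with kopen.

**Question 3. Would much tighter binding prove that a second site exists?**

No, because the blocked primer may itself alter binding. She must repeat the stopped-flow work with a 3′-OH primer and fit everything globally with matched quench data, trying an activated branch only if the gap remains. Even then the site is inferred, and its generality is unknown.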